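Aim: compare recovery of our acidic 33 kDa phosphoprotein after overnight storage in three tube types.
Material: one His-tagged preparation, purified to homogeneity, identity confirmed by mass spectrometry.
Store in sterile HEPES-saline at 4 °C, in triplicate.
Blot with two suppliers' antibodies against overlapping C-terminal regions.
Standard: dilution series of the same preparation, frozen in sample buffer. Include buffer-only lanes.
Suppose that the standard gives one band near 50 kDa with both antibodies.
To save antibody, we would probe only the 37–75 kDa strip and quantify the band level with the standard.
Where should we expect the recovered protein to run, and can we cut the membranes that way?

The sequence says 33 kDa, but the standard runs near 50 kDa, and I need to know which number the stored samples will follow. Acidic proteins often bind SDS poorly and migrate slowly, and phosphorylation and a His tag can add to the shift, so a gap of this size is plausible. An unrelated cross-reacting protein is a poor explanation, because the material is homogeneous, its identity is confirmed by mass spectrometry, and both antibodies see the same single band. Their overlapping target regions make them less than independent witnesses, but the identification does not rest on them. Since the standard is the very preparation going into the tubes, its mobility is the best predictor I have.

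What could change that mobility overnight? Dephosphorylation could speed the protein up, but it would need a phosphatase, and purified protein in sterile HEPES-saline at 4 °C offers no evident source of one. The same conditions make substantial proteolysis unlikely. Even if a little clipping occurred, fragments lost below the cut would not count as recovered intact protein, so the comparison would still mean what it should. Aggregates formed during storage would mostly dissolve in SDS sample buffer, and any that resisted would reasonably count as loss too.

The difference I would actually expect between tube types is adsorption to the walls. That removes protein from solution and weakens the band without moving it. The dilution series provides the scale for measuring that loss, the triplicates show its scatter, and the buffer-only lanes would reveal background within the strip. A full membrane could help describe the fate of missing protein, but the aim is only to compare how much comes back.

As for the cut itself, 50 kDa lies comfortably between the 37 and 75 kDa markers, with room for ordinary variation between gels. I expect the recovered protein near 50 kDa, level with the standard, and I would cut the membranes and quantify that band as proposed.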